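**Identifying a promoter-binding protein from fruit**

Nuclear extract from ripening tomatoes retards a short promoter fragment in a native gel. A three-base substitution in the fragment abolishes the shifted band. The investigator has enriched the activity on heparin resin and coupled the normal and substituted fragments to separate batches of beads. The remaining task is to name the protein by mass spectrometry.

One parallel pull-down can bury the factor among nonspecific binders, and some factor sticks to the mutant control too. Therefore, bind twice, in opposite orders. Incubate half the fraction with mutant beads and half with wild-type beads, then transfer each **supernatant** to fresh beads of the other type. The first round removes sticky proteins from both halves and depletes the control of factor. Elute the second beads and rank proteins by spectral counts against the control. Evidence for this design is limited, so confirm that only the final wild-type eluate shifts the probe.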